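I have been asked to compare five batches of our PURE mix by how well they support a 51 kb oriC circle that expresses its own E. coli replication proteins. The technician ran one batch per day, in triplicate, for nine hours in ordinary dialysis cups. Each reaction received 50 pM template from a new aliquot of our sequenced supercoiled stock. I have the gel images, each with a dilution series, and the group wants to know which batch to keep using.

Five days of bulk self-replication makes me ask whether smaller circles could distort the later results. That happens when one reaction seeds the next. A shortened circle, probably made by breakage and religation, borrows the shared proteins, replicates faster and gains ground at every transfer. For such a series I would put 8% dextran 200,000 in the reaction and outer buffer to limit those products.

Here, however, every reaction began from the sequenced stock. Nothing made on Monday reached Tuesday's cup, so there is no lineage in which deletions could build up. These are five independent first rounds. I have no reason to repeat them with dextran or in droplets, and either change would alter the conditions I was asked to compare.

I will do the ordinary analysis. For each lane, I will read the full-length supercoiled band against that gel's standards, correct for sample dilution and divide by the 50 pM input. Then I will compare batch means alongside their replicate spread and recommend the best, treating differences within that spread as unresolved.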